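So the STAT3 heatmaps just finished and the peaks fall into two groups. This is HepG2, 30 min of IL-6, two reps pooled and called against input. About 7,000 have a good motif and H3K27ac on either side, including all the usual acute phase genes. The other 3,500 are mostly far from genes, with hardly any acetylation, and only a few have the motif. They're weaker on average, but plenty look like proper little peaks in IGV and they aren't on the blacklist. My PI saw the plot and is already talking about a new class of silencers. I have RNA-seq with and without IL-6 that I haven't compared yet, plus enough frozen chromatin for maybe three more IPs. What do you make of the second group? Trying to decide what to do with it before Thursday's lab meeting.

My bet is that the second group is mostly background or weak indirect binding. Nothing yet suggests silencing, since missing acetylation is also what ordinary inactive DNA looks like. I'd consider these explanations, in order:

1. They may be nonspecific enrichment, which input corrects poorly and which can look like proper peaks. First overlap 250 bp summit windows from both groups with ENCODE HepG2 DNase regions. STAT3 mostly binds open chromatin, and distal peaks outside it often fail validation even at a stringent FDR, so set those aside. IL-6 could open sites that an untreated map misses, so check that the first group is largely retained, and revisit closed peaks with good motifs. Also run motif discovery and overlap the second group with CTCF, RAD21 and unrelated factor ChIPs. Distal, unacetylated little peaks are often CTCF sites, and those recurring in unrelated ChIPs are suspect.
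2. They may come from one replicate, which pooling hides. Call each separately, run IDR at 0.05 and redraw the heatmap by replicate. Do this straight away too, because it's quick and may remove much of the group.
3. They may reflect real STAT3 tethered by another factor, or sitting at primed enhancers. Central FOXA, HNF4 or C/EBP motifs with open chromatin and H3K4me1 would fit, though you'd still need to show STAT3 dependence.

Before Thursday, also compare the RNA-seq. Plot IL-6 fold changes for genes within about 50 kb of each filtered group against expression-matched genes without peaks, excluding genes near the first group from the second set. The first group should trend upwards. A downward shift in the second would be interesting, while a flat result gives no support for silencing, though distal gene assignments are rough.

Save the chromatin until that's done. If the sites survive, use one IP for an independent STAT3 antibody and one for IgG, keeping the third spare. Test about ten open and ten closed sites, chosen at random, by qPCR, alongside the SOCS3 promoter and two negative regions. The decisive follow-up needs fresh cells, with and without IL-6 and ideally with STAT3 knocked out. Only STAT3-dependent sites near repressed genes would merit silencer reporters or deletions.

At lab meeting, I'd lead with the 7,000 convincing sites and present the rest as weaker, motif-poor peaks under validation, with the DNase overlap, replicate and expression plots beside them.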